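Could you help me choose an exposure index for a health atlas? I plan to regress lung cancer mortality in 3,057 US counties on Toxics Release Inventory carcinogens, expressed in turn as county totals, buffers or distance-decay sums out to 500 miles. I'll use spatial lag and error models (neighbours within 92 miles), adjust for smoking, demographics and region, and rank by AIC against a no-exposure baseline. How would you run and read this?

Let's follow a molecule out of the stack. In a wind of roughly ten miles an hour, it leaves its county within a few hours and takes two days to travel 500 miles. Formaldehyde would largely have reacted by then, while benzene or fine metal particles could survive, greatly diluted. If a very wide, flat buffer wins, we may therefore be seeing regional industrial geography more than inhaled dose. Our region terms and spatial models reduce that risk, and plotting AIC against distance will help reveal it.

Could the 92-mile rule choose the winner? It gives us dozens of neighbours in the East and few in the West, which affects how much pattern is absorbed. But every index faces the same matrix, so much of that effect is shared. Another reasonable rule could swap candidates a few AIC units apart, which we should treat as tied anyway, but is unlikely to reverse a large lead. One refit using shared borders checks this.

So we can run your plan. We keep the counties, covariates and row-standardized weights identical, transform the indices consistently, and fit by maximum likelihood, with a baseline for both lag and error models. We count tuned decay parameters in AIC and check residual spatial correlation. Gaps of about two are ties, while ten or more indicate clearly better fit. For the atlas, we choose the simplest physically plausible index that beats the baseline and ranks near the top in both model types, labelling it proximity to releases. If none beats the baseline, mortality gives us no basis for choosing.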